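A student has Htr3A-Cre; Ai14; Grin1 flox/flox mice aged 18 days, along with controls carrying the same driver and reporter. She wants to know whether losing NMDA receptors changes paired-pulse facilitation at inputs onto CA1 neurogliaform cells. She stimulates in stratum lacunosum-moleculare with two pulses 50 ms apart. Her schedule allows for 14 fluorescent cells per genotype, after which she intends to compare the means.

**1. What must she add to every recording?**

She must measure the cell's NMDA/AMPA ratio. With GABA receptors blocked, she records peak AMPA current at −70 mV. She then blocks AMPA receptors, records peak NMDA current at +50 mV using the same stimulus, and divides NMDA by AMPA. Fluorescence is insufficient because this driver leaves roughly half the labeled cells above 1 and only a quarter at zero. A genotype mean could hide half the effect.

**2. How many recordings will yield 14 null cells?**

She should budget 14 ÷ 0.25 = 56, or 28 if reduced function suffices. The supporting evidence is slim, so her first recordings should update those fractions. Waiting is unlikely to help, since loss is similar around one and three weeks. Nor can she borrow expectations from Nkx2.1-Cre, which gives almost complete loss with this allele.

**3. Which groups should she compare?**

She should plot facilitation against the ratio and split mutant cells at the control minimum. Cells above it, plus unlabeled neurogliaform neighbors, serve as internal controls. If only low-ratio cells differ from wild type, the effect is probably cell autonomous.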